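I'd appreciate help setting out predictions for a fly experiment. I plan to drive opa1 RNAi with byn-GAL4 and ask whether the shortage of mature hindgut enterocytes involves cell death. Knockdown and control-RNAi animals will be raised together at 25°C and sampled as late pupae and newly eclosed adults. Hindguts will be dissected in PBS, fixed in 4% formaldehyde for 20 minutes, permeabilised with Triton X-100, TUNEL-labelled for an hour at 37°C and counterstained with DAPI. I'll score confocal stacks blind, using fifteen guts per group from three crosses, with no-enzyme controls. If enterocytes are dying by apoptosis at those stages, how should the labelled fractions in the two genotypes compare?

TUNEL marks cells between DNA fragmentation and clearance, so the comparison depends on both genotypes being caught at equivalent stages and labelled equally well.

One possible mismatch is developmental timing. The hindgut is remodelled during metamorphosis, with normal death of larval cells, and a delayed knockdown could retain corpses that controls have already cleared. However, that remodelling occurs mainly in the earlier part of pupal life. The delay would have to be substantial to carry it into late pupae, and sampling at eclosion gives you a second stage matched by a developmental event. Staging pupae by morphology should be enough.

The denominator also differs, because knockdown guts have fewer mature enterocytes and may have smaller, more crowded nuclei. Scoring only cells that look mature could exclude the very ones that are dying. Counting all epithelial nuclei in the same anatomical region, and keeping the absolute counts, handles this. A modest change in cell number would not turn near-zero background into convincing labelling.

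Unequal reagent access is less worrying. The cuticle lines the lumen, while reagents can reach this single-layered epithelium from the basal side after Triton treatment. Your no-enzyme controls measure background only, so a DNase-treated gut of each genotype would be useful for interpreting a negative result.

If enterocytes are dying by apoptosis at those stages, the opa1 knockdown should have a higher fraction of TUNEL-positive nuclei than the control, which should be low. Expect at least some labelled nuclei to look condensed or fragmented with DAPI. The absolute percentage may be modest, since corpses are cleared. Similarly low fractions, with working positive controls, would argue against appreciable apoptosis at those stages and point towards impaired production or differentiation, while leaving earlier death possible.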